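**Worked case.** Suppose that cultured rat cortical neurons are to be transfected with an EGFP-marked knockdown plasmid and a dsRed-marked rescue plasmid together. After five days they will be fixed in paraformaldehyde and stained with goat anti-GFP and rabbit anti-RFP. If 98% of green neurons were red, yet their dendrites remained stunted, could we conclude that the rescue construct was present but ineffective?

The conclusion rests on one stain proving a molecule's presence in cells full of another label. An affinity reagent that also binds that other label will certify every such cell, whatever else it contains. Here the knockdown marker could supply the apparent evidence for the rescue plasmid. Delivery would be overestimated, and a working construct might be discarded.

Some rabbit anti-RFP antibodies bind EGFP, although many do not, so the 98% cannot yet be read as co-expression. Transfect sister coverslips with each plasmid alone, then stain with both antibodies and image identically. Knockdown-only neurons should be red-negative at every EGFP brightness, and rescue-only neurons clearly red. If the former show red that depends on the anti-RFP, restain with another antibody that passes both controls. Alternatively, omit anti-RFP on spare coverslips and judge rescue in neurons with native dsRed fluorescence, accepting that dim ones will be missed.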